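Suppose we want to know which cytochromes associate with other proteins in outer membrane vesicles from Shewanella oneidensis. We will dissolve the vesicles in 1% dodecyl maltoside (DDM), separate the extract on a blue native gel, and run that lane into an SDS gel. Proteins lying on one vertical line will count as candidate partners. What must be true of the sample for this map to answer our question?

Begin with how a spot forms. Subunits travel together in the native gel and separate by size in SDS. A narrow native band therefore becomes a column of compact spots. A complex spread along the lane becomes horizontal streaks that overlap those of unrelated proteins. Greater abundance darkens the streaks without revealing an alignment, so the first dimension has to be sharp.

Direct loading fails this requirement for Porphyromonas gingivalis vesicle extracts, where one ultrafiltration wash markedly improves resolution. That Shewanella behaves similarly is an assumption to check.

To reason towards the wash, assume also that the interfering material can cross a membrane that retains complexes. Dilute a volume V to 10V and concentrate back to V. A fully retained complex returns to its original concentration, while a freely passing solute absent from the fresh buffer falls to V/10V, or one tenth. Material held in micelles need not follow this arithmetic. Removing excess lipid is one possible explanation for the benefit, but removing salts and small proteins or altering the detergent-to-dye ratio could account for it instead.

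This leads to the following procedure, with adjustable dilution, speed and dye.

1. Combine 200 µl of cold extract with 1.8 ml of native sample buffer containing 0.5% DDM, so that membrane proteins stay in detergent.
2. Concentrate to 200 µl on a 100 kDa ultrafilter, cold, at about 3,000 × g.
3. Requantify protein and examine the filtrate for the cytochromes, since the calculation presumes retention.
4. Prepare equal protein from untreated extract and from extract diluted to 0.5% DDM without filtration.
5. Add 0.5 µl of 5% Coomassie G-250 per 20 µl and immediately load all three on one gel.

Either unfiltered lane being sharp makes filtration unnecessary. Build the map from washed extract if only that lane is sharp and it retains the cytochromes.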